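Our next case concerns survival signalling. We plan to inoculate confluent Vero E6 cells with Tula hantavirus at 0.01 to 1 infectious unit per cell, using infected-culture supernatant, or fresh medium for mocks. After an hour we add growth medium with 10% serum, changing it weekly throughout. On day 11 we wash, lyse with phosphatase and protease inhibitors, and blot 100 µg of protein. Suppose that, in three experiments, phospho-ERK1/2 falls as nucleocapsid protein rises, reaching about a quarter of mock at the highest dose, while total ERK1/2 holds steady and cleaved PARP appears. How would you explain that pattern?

We would conclude that Tula virus infection suppresses ERK1/2 survival signalling in a dose-dependent way, and that apoptosis accompanies this. Because total ERK1/2 holds steady, the fall to a quarter reflects reduced phosphorylation rather than loss of the protein or uneven loading. Rising nucleocapsid protein links the effect to viral burden, and cleaved PARP shows that caspases are active.

We might wonder about the mocks, which received fresh medium while the infected cells received culture supernatant. Could spent medium or secreted factors be responsible? They would have to keep ERK suppressed for eleven days, despite dilution in growth medium and a medium change around day 7. ERK responses to such factors generally fade within hours, and both groups have had the same serum on the same schedule. The virus, meanwhile, keeps replicating, so infection is the convincing explanation.

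Active ERK normally restrains pro-apoptotic proteins such as Bim and Bad. Although a single time point cannot order the events, our pattern fits infected cells losing that protection and entering apoptosis.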